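An empty well can be misread as proof that atovaquone has killed Toxoplasma. Parasites with faulty mitochondrial DNA repair may survive but grow too slowly to clear visible patches of host cells within the usual week. Their patches become countable at around twelve days.

Likewise, a bare zone around a sulfonamide spot at two days suggests that a pool of E. coli mutants contains nothing resistant. That deadline suits most antibiotics, but these colonies need about a week. Both assays confuse lateness with inability.

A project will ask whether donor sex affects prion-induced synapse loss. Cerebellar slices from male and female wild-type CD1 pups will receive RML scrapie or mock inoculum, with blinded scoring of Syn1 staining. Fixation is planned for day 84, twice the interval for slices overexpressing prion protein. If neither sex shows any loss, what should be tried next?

A single reading, timed from faster material, cannot separate a delayed response from an absent one. Intact synapses here correspond to the empty well and the bare zone. Both sexes would seem unaffected, and any difference between them would stay hidden. Unlike colonies, though, the signal sought is a decline, which ageing cultures can also produce, so controls must age equally.

These slices run at about the speed of disease in the mouse. Prion load is near its ceiling by day 77, yet neuronal and synaptic loss is detectable only from around day 140. The dates are provisional, but good cultures last long enough to test them.

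1. Keep any unfixed slices, and budget for 168 days with a backup batch.
2. Concentrate replicates on days 140 and 168, making the latter primary.
3. Measure Syn1 and Rbfox3 area against mocks of the same age and sex.
4. Compare the sexes only once infection has produced measurable loss.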